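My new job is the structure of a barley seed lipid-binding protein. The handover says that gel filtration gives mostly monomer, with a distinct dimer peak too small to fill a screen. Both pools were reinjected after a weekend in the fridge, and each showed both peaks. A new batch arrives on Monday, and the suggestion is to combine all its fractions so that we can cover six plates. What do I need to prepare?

Those reinjections tell me that the forms exchange, yet they stay apart for the length of a column run. I can therefore put two different samples into drops, provided I am quick. Combining them throws that chance away, and possibly only one will crystallize, and only while fresh.

The dimer shortage may fix itself, since a young preparation can hold far less than it will at equilibrium. On Monday I'll separate and plate half the batch. The other half stays at 4 °C, at several mg/mL because dilution favours monomer. I'll inject equal samples daily through at least Thursday and plot D/(D + M) from the dimer and monomer areas. Dimer could even overtake monomer.

Once the plot flattens, or sooner if aggregate builds or recovery drops, I'll run the preparative column with plates already waiting. I'll omit the valley, match the pools in mg/mL, and set identical screens straight away. Spare protein gets flash-frozen, and each plate gets labelled with species and hours since elution. There is little precedent to predict the winner, so both deserve all six plates.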